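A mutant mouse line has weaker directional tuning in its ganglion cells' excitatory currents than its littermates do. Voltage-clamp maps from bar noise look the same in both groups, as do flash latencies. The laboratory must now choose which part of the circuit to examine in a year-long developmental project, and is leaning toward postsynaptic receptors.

Measure the space-time receptive fields of individual inputs in both genotypes before choosing a target. Gradients in size, orientation or surround can yield nearly as much selectivity as gradients in kinetics. Losing one could leave your maps looking normal, because even a well-clamped current merges overlapping inputs.

1. Image glutamate in small regions, since merged terminals look falsely wide. Use motion to check that each is untuned.
2. Present independent black or white 20 µm bars perpendicular to the preferred axis, then at other angles, until both halves of the recording agree.
3. Average by position in 20 ms bins. Extract kinetics, half-maximum width, elongation, and surround strength, extent and timing.
4. Compare each property's slope along the preferred axis between genotypes, allowing for cell and animal.
5. Sum the fitted inputs and calculate ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from preferred. See whether flattening one littermate gradient reproduces the deficit.

If it does, investigate how that gradient develops. This reasoning comes from feedforward simulations, so first confirm that your fits predict independent motion responses at several speeds.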